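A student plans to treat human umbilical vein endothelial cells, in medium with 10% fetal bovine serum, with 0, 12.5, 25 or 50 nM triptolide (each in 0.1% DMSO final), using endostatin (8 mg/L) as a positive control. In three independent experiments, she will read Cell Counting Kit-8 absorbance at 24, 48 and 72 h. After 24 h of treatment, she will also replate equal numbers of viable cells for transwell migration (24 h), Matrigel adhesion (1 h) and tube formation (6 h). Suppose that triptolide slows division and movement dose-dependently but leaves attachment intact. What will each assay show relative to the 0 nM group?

I'll follow one endothelial cell through the experiment. The first thing it meets is 0.1% DMSO, and I wonder whether that alone could slow it. These cells generally tolerate that concentration, with trouble usually starting several times higher. Its neighbor in the 0 nM well also receives exactly the same amount, so the solvent cannot explain a difference that grows with triptolide dose.

Over the next minutes to hours, triptolide enters and inhibits transcription, and short-lived messages and proteins run down. At 24 h the cell is washed, detached, counted and replated. Could it recover before it is measured? Triptolide binds covalently to XPB in the transcription machinery, so washing does not promptly release the block. The cell must replace protein and rebuild its transcripts. It should remain affected at 1 h and 6 h, and partial recovery during the 24 h transwell would be more likely to narrow the difference than erase it. Meanwhile, it can attach using integrins it already has.

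I also ask whether it might be dying, or merely dividing less, when it is scored as moving less. Some apoptosis is plausible at 50 nM, especially by 72 h, but replating equal viable numbers at 24 h removes the earlier difference in cell number. Extra division among controls could somewhat exaggerate the transwell gap, although it would not change its direction and would contribute little to a 6 h tube assay.

Relative to 0 nM, I therefore expect CCK-8 absorbance to be progressively lower with dose, with the gap widening from 24 to 72 h. Fewer cells should cross the transwell as the dose rises. Matrigel adhesion at 1 h should be about the same at every dose. Tube formation, which requires movement, should decline dose-dependently, with shorter networks, fewer junctions and fewer closed meshes, most clearly at 50 nM.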